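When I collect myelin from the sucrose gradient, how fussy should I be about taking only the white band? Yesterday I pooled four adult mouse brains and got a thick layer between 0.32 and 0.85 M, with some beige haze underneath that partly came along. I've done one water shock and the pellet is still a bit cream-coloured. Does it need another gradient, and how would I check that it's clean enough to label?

A little haze is fine on the first pass, and cream is normal for crude myelin, but I'd run a second gradient before labelling. Repeat the water shock, spinning at about 12,000 g for 15 minutes to leave small membranes behind. Then repeat the 0.32/0.85 M gradient at about 75,000 g for 30 minutes, split across two tubes, taking only the white band.

- Look for a sharp band and an evenly off-white pellet without a tan centre, usually sufficient for uptake assays.
- For a first prep, blot equal protein against homogenate. MBP or PLP should be enriched, with synaptophysin and COX IV depleted.

Wash into amine-free buffer and measure protein before labelling, since Tris competes for NHS ester dyes.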